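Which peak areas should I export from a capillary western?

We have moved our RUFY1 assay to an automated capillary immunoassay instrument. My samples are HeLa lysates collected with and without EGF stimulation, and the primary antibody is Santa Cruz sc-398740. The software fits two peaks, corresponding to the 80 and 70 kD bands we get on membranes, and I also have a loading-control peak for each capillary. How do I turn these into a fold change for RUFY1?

The standard move is to add the areas of all isoform-sized peaks, but here that would count something other than RUFY1. On HeLa blots, the 70 kD species seen by sc-398740 persists through RUFY1 knockdown, despite matching the short isoform in size. Separating the lysate in a capillary does not make the antibody more specific. If that species held steady and made up half your unstimulated signal, any percentage change would appear half as large.

Fit the peaks separately, check that the lower one does not lift the baseline, and export only the area corresponding to 80 kD. Divide it by the loading-control area, then by the average ratio for unstimulated samples in that run. Call the result long-isoform RUFY1, since it cannot establish the total.

The band assignment rests on limited conventional blotting, and apparent sizes can shift in capillaries. Give one capillary to a knockdown covering all isoforms. Your chosen peak should collapse. If much remains, check depletion efficiency and overlap with the neighbouring peak.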